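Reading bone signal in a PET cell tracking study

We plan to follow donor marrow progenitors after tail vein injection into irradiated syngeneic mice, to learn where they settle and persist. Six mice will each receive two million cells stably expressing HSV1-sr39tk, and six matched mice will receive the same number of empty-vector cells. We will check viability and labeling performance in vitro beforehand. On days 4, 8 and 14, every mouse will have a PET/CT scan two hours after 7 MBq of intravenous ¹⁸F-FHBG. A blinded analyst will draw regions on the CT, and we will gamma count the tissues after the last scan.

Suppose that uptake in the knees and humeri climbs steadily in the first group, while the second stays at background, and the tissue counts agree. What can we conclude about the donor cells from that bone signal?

FHBG accumulates where a living cell makes the viral kinase and traps the phosphorylated tracer. Because the gene is stably carried, daughter cells inherit it, and because trapping needs active enzyme and an intact cell, dead donor cells or debris eaten by host macrophages are unlikely to produce a rising signal.

Bone uptake with a fluorine-18 tracer does raise the possibility of free fluoride, particularly around the knees, and irradiation could alter marrow blood flow and vessel leakiness. But your empty-vector mice received the same irradiation, cell dose and tracer, so those effects should appear in them too. Their flat background argues strongly against both. Agreement with the gamma counts also makes spillover or misplaced regions an unlikely explanation, and the earlier doses will have decayed completely between scans.

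The real limit is which cells are producing the signal. A marrow progenitor preparation contains cells with very different capacities to home, divide and last. Many of the two million will probably lodge elsewhere or die, and a small minority could supply most of what you see by day 14. Their descendants carry the reporter as they mature, so a bright knee could be filled largely with developing myeloid and erythroid cells while the number of progenitors stays level or falls. Short-lived progenitors can drive that sort of burst in irradiated marrow for two weeks without giving lasting engraftment.

Uptake also depends on expression per cell and tracer delivery, which can change as cells differentiate and marrow recovers. Cells that silence the reporter drop out of view, as do deposits too small for PET, so a dark site need not be empty.

I would conclude with good confidence that living, reporter-expressing cells of donor origin are established in those bones through day 14, and that the rise most likely reflects their expansion there. Report it as early marrow engraftment by the donor cells and their progeny. It does not tell you how many injected cells originally settled, or whether they remain progenitors and will persist long term.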